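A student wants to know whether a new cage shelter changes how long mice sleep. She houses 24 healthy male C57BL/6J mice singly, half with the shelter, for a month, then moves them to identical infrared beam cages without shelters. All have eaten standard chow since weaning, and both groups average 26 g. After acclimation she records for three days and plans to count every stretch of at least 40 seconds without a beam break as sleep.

**1. When would this scoring rule mislead her?**

It would be unreliable if one group had diet-induced obesity. Such mice sleep an hour or two longer each day by EEG, yet beam scoring can erase the difference, and switching to 20, 30 or 50 seconds does not repair it. A recent diet change is also a concern, because sleep can shift without a matching shift in movement. In those cases she should report counts as locomotor activity and measure sleep by EEG/EMG.

**2. Does either concern apply here?**

No. Both groups are lean at 26 g and have always eaten the same chow. In healthy lean mice, the rule agrees with EEG about 90% of the time, so her plan is reasonable.

**3. How should she analyze the recordings?**

She should sum the durations of all gaps lasting at least 40 seconds, separately for the light and dark phases, and average each mouse's totals over the three days. She can then compare groups with the mouse as the unit, reporting the difference in estimated sleep with its confidence interval.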